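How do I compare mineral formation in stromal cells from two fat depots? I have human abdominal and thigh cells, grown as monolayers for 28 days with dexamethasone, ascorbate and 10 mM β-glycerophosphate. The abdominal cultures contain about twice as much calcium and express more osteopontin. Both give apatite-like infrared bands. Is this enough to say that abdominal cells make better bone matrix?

**Best answer:** Calling the abdominal cells better could mistake a larger phosphate dose for better matrix. Alkaline phosphatase does most of the work of releasing phosphate from β-glycerophosphate, so exposure depends on the cell preparation, its maturity and the time since feeding. That phosphate changes osteopontin expression, and an excess can precipitate as poor mineral. Rerun with a dose you control.

1. Combine about four parts 0.3 M dibasic sodium phosphate with one part 0.3 M monobasic, reaching pH 7.4. Sterilize by filtration.
2. Leave out β-glycerophosphate. Add 1 mL of stock per 100 mL of final medium, using low-glucose DMEM with 10% serum. This adds 3 mM, for about 4 mM overall. Because that dose was worked out for marrow cells, try 2 and 4 mM additions too.
3. Include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES.
4. Start with confluent cells on gelatin-coated plastic. Make medium weekly and change it twice a week for 28 days. For RNA, also keep induced wells with no phosphate supplement.
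5. Wash and fix the layers using Tris-buffered saline, since phosphate buffers would contaminate the assay. Scrape into 1 M hydrochloric acid, leave for 48 hours at 37 °C, and spin down.
6. Assay the supernatant with o-cresolphthalein complexone for calcium and malachite green for phosphate. Report each amount and the molar ratio of calcium to phosphate.

Bone sits near 1.63. A value approaching 1 suggests nonspecific precipitate, even with apatite-like bands. Protein-bound ions count toward this ratio, so naming the mineral phase takes X-ray diffraction.

Expect steadier exposure, but not necessarily better mineral than 3 mM β-glycerophosphate would give. Experience elsewhere is mixed, so measure phosphate in the medium you remove and confirm that both depots saw similar levels before comparing them.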